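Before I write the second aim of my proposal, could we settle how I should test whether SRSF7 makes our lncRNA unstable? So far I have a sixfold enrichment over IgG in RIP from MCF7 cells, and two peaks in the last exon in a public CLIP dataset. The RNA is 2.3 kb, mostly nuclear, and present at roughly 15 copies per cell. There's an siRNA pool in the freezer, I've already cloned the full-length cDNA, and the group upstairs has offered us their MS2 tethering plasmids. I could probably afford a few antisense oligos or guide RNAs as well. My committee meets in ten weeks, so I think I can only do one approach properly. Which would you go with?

I'd mutate the binding sites in your cloned cDNA and compare wild-type and mutant half-lives, with and without SRSF7. That tests whether binding itself matters, whereas knockdown alone also disturbs splicing and export.

1. In weeks one and two, try the pool at 10 to 20 nM for 48 hours, confirm depletion by western, and measure the endogenous half-life. If it doesn't lengthen, reconsider the aim before building further.
2. By week five, disrupt the candidate motifs under both peaks with substitutions. A synthetic fragment is quickest. Use a weak or inducible promoter and construct-specific primers, and check that the RNA stays nuclear, since intronless cDNA can behave differently.
3. In week six, confirm by RIP that the mutant loses binding.
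4. In weeks seven to nine, run three independent chases with 5 µg/ml actinomycin D, sampling at 0, 1, 2, 4 and 8 hours. Normalize to 18S and include MYC to confirm shutoff.

Your model predicts a longer-lived mutant that no longer responds to knockdown.

If the construct mislocalizes, use fully modified steric-blocking oligos over the endogenous sites, since gapmers would destroy the RNA. Switch to 4sU labeling if the half-life exceeds about eight hours. I'd propose tethering as a later test of sufficiency, and CRISPR editing for when you have time to isolate clones.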